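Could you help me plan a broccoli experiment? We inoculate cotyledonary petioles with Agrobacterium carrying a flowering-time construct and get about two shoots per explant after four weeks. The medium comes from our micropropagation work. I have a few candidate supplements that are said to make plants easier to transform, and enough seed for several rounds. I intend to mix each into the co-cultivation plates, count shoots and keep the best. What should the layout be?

That screen could reject a useful compound because it arrived too late. In Chinese cabbage, the immune suppressant tenoxicam can add roughly a third more shoots when given during germination, yet appears useless during co-cultivation or shoot induction.

1. Retune the medium first. Infection suppresses regeneration and can increase the need for auxin, so try your current NAA level and several higher ones on inoculated petioles, with cytokinin unchanged.
2. Give each supplement three separate arms: germination only, co-cultivation only and shoot induction only. Include 50 µM tenoxicam, making its germination arm your priority.
3. Run matching solvent controls, plus uninoculated explants to reveal the loss from infection. Aim for three replicates of 50 explants per arm.
4. At 25–30 days, calculate both total shoots and transgene-positive shoots per explant. Note where each shoot arose, as those sharing an explant may be one event.

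The cabbage evidence is limited, and tenoxicam does not help every Brassica. Adopt it only if it beats the solvent control in your broccoli.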